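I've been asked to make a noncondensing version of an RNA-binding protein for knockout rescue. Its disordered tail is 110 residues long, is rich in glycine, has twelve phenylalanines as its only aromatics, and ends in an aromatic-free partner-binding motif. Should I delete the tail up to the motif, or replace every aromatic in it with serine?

Replacing them all resembles the design that misleads with TDP43. A broad edit can remove a second function along with the targeted one. There, phenylalanines drive condensation while two tryptophans support splicing, so losing both makes droplets seem essential.

That particular trap needs different aromatic types to be swept up together. My tail has one type. Replacing every aromatic is therefore already the recommended first move of replacing the commonest, with no rarer class to spare.

I'll make the twelve serine substitutions, which disturb less than a deletion, then confirm loss of condensation and test rescue at matched expression. Retained activity would argue against a need for condensation, while failure alone would, as always, be ambiguous.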